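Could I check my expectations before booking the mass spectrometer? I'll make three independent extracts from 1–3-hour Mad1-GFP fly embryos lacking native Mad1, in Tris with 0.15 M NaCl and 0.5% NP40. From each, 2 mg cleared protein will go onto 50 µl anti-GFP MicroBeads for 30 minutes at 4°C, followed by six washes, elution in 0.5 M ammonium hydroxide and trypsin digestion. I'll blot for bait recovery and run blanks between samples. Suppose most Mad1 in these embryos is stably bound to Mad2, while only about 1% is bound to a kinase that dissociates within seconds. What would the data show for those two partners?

Consider what each partner experiences once the embryos break open. Mad2 is clasped around Mad1, and cold buffer with physiological salt and NP40 gives it little reason to let go. With no untagged Mad1 competing, it rides the bait onto the beads, stays through six washes and leaves in the ammonium hydroxide.

The kinase starts on only one Mad1 molecule in a hundred. During incubation it can leave and rebind, although dilution already works against it. Each wash then carries away whatever has let go. Taking a rough half-life of five seconds, even one minute of washing leaves about one four-thousandth of that initial 1%, and six washes will take longer. Cold and local rebinding would have to extend its residence to minutes to preserve much of it.

Either protein could also stick to GFP or the beads, which your blanks would not reveal because they measure carryover. That background is very unlikely to rival near-stoichiometric Mad2 recovery. It could produce a stray kinase peptide, so you would need a GFP-only pull-down before interpreting weak hits, but it doesn't change the prediction.

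You should see abundant Mad1 and convincing Mad2, with multiple peptides in all three extracts, while the kinase will most likely be undetected or at background despite good bait recovery. Its absence would not argue against binding in the embryo. To capture that interaction, you would need cross-linking before lysis or proximity labelling.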